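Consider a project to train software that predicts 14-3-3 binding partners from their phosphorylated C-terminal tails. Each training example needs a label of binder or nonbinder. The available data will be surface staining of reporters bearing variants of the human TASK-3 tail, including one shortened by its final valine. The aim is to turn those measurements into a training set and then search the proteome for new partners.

Training labels must come from binding measurements. The valine deletion loses most surface expression and is poorly phosphorylated, yet its phosphopeptide binds most isoforms at low micromolar concentrations, only severalfold to roughly twentyfold more weakly than the parent. Labelling it a nonbinder would teach the software to reject real partners.

For every poorly staining variant that retains the serine, titrate its synthetic phosphopeptide beside the parent's against several isoforms. Record cellular phosphorylation separately, using Phostag gels with and without phosphatase. Assign labels by isoform, entering the valine deletion as a nonbinder for sigma alone.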